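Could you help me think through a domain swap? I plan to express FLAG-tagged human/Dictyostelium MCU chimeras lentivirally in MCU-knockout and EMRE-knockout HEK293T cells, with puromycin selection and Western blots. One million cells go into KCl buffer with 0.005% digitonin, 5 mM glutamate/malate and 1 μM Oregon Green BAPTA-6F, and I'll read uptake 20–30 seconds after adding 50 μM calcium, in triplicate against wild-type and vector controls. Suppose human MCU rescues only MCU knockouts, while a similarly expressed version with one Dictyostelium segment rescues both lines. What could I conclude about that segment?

Let's start with what the dye sees. With the plasma membrane permeabilised, it reports free calcium in the bath, so uptake appears as falling fluorescence. What else could make it fall? The ER has little capacity for a 50 μM pulse, especially without added ATP, and bleaching or calcium binding to cell material would also appear in the vector controls. If our chimera still needed EMRE, its trace in EMRE knockouts would look like those of vector and human MCU.

Could we be hiding uptake instead? An artificial channel might depolarise mitochondria and look inactive despite having a working pore. But our chimera takes up calcium in both lines, so it leaves enough driving force. Human MCU works in MCU knockouts, and we would need it to collapse the potential only when EMRE is absent, just where it should be closed. That is implausible, although a potential measurement would help us interpret any chimera that fails in both lines.

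We should also consider the dye's range. With a dissociation constant of roughly 3 μM, it starts near saturation, so weak uptake could be missed and fluorescence slopes will not be proportional to flux. That limits comparisons of rates, but it cannot create a rescue. A clear fall means that substantial calcium has been removed.

We can therefore conclude that this Dictyostelium segment is sufficient, within human MCU, to allow uptake without EMRE, which identifies the corresponding human region as a determinant of EMRE dependence. We have not shown that the region binds EMRE, since it could instead stabilise the open state that EMRE normally promotes. The EMRE knockouts also retain native MCU, so we would need a double knockout for the further claim that channels made solely of the chimera work without EMRE.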